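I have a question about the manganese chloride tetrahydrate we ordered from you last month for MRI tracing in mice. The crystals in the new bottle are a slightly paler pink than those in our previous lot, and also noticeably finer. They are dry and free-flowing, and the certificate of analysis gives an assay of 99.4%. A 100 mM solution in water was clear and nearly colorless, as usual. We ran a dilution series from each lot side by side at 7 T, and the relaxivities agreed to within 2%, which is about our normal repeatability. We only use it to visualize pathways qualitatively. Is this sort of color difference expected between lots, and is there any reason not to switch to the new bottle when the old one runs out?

Yes, a slight color difference like this is normal, and there is no reason not to switch. Finer crystals scatter more light and therefore look paler, just as colored glass turns whitish when ground. Manganese chloride tetrahydrate is only faintly pink to begin with, so a modest change in crystal size is easy to see.

Your side-by-side relaxivity comparison is the most relevant test for this application, and agreement within your normal repeatability means the lots are equivalent for your purposes. The 99.4% assay and clear, nearly colorless solution support that. You can use the same weights, concentrations and doses without further testing, and simply note the lot number when you change over.

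Keep the bottle tightly closed in a cool, dry place, as the salt is hygroscopic and finer crystals can take up moisture and cake a little faster. There is no need to dry it before weighing, since heating drives off water of crystallization and would change the amount of manganese per gram.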